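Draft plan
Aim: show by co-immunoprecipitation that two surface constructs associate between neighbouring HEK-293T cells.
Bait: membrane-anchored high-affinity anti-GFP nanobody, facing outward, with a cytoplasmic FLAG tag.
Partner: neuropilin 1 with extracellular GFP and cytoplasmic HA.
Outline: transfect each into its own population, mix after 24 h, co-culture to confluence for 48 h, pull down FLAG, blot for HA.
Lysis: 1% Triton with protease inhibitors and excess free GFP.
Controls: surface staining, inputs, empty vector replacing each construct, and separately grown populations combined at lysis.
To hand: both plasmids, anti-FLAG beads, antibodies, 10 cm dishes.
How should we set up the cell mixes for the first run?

For HA to appear on FLAG beads, tagged neuropilin has to reach the surface, meet nanobody on a neighbouring cell and stay attached through lysis and washing. Surface staining covers delivery. Detaching the cells may clip surface protein, but 48 h is ample for replacement, and confluence supplies the contacts.

Could both constructs end up in one cell? They are transfected separately, and by 24 h the ordinary medium removal, detachment and resuspension should leave little active transfection mixture. Neither protein is a fusogen, so I see little reason to expect much binding within a single membrane.

Once engaged, some neuropilin could be pulled into the bait cell and degraded, or cleaved so that GFP parts company with the HA tail. Either would reduce signal. However, both populations keep making protein and forming contacts, and the aim only needs a detectable amount of intact complex. The inputs will show whether full-length HA protein remains, so this doesn't justify a preliminary time course.

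Lysis is the most obvious opportunity for a false positive, because unoccupied nanobody suddenly meets all the solubilised partner. Excess free GFP is there to fill those sites, and the populations combined at lysis measure whatever escapes the block. That GFP is unlikely to strip much existing complex, since it must wait for a tightly bound nanobody to let go. Triton at 1% should preserve such an interaction, and the empty vectors cover sticking to beads and antibody background.

That leaves the ratio. Binding is one to one, and nothing suggests either population is limiting, so equal numbers give the most contacts between unlike cells.

I would mix 1:1 and seed at about a quarter to a third of confluence in 10 cm dishes, reaching a full monolayer during the 48 h. Set up bait with partner, bait with empty vector, and empty vector with partner. For the lysis control, grow bait and partner cells separately at the same density and combine half of each, matching the total cell number. Run it as drafted.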